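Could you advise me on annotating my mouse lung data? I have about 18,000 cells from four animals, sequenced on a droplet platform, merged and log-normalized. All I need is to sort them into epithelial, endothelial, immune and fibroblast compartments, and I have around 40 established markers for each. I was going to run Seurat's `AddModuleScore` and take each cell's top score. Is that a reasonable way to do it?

Yes, go ahead. Taking the top score causes trouble among closely related states, where poorly matched controls for abundant markers give each list an offset that can outweigh the biology. Your four compartments are distinct lineages, whose markers are largely on in one and off in the others, so the real differences dwarf such offsets. Run `AddModuleScore` on the merged object, assign the maximum, and inspect the labels across your clusters. If you later divide a compartment into similar states, use the expression-matched controls of Adjusted Neighborhood Scoring for that step.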